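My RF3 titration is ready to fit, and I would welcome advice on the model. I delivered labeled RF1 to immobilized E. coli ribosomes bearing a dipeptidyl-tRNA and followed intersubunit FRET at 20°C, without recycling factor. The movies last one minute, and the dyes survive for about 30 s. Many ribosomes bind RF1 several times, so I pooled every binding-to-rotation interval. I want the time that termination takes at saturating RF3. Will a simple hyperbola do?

Unpool the events first. Only each ribosome's initial binding is a termination, and only that one includes the slow, RF3-independent activation that precedes rotation. Expect it to last around 30 s. Repeat bindings skip activation and drag your average down. Adding the half second needed for peptide release would not repair this.

You also need new movies. A 30 s dye lifetime discards about half the first events and makes the remainder look twice as fast. Work toward 300 s lifetimes and six-minute recordings with 100 ms frames, on a thermostatted stage, since warming to 30°C nearly erases the delay.

Include a zero-RF3 sample. Fit repeat bindings to

τ(repeat) = (K + [RF3])/(k0·K + k3·[RF3]),

with K the RF3 dissociation constant, k0 the unassisted rotation rate and k3 the RF3-bound rate. Fit initial bindings to τ(repeat) + 1/ka, where 1/ka is the activation time. Pin down k3 using labeled RF3, counting only from the visit that produces rotation.

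Report 1/ka + 1/k3. As a check, it should roughly equal the RF1 cycle time in bulk turnover with saturating RF3.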